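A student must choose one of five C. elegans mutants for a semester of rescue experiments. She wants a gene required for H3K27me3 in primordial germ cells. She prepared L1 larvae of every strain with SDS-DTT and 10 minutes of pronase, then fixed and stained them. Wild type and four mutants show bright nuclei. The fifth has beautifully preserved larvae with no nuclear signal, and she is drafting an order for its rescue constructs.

**Do these images justify the order?**

No. The antibody may never have entered. Apparently normal strains can need anywhere from 7 to 30 minutes of pronase.

**What should she do before choosing?**

She should repeat the preparation, inspecting 1–2 µL per tube every few minutes and stopping each when fragments and single cells begin increasing. She should then confirm that somatic nuclei stain.

**What if that mutant remains intact and unstained after 30 minutes?**

That is a technical failure and cannot support choosing the gene. She could try an independently constructed strain.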